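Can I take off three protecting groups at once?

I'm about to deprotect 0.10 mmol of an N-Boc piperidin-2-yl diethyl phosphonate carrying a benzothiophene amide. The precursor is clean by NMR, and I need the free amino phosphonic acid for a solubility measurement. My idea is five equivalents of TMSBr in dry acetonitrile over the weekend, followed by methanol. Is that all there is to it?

That will remove the groups, but bench experience says you should also expect alkylation of the piperidine nitrogen. Ethyl bromide released from the esters is the likely culprit, though nobody has shown it directly. Put both 3-mercaptopropyl silica and triethylamine in before the TMSBr.

At your scale, dry the substrate with 0.35 mmol of the silica (about 290 mg at 1.2 mmol/g) under high vacuum for half an hour or more. Add enough dry acetonitrile to get it stirring, then 84 µL of triethylamine (6.0 equivalents). After five minutes, cool to 0 °C and drip in 66 µL of TMSBr (5.0 equivalents) diluted in acetonitrile. Leave it at room temperature until the Boc group and both esters are gone, which takes 12–48 hours.

For isolation, try filtering, evaporating, hydrolyzing in aqueous methanol and desalting on a reversed-phase column. Don't automatically read a +28 mass peak as unfinished cleavage, because the N-ethyl compound weighs the same as the monoester. Proton NMR of desalted material distinguishes them.

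So set up your run with both additives already in the flask.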